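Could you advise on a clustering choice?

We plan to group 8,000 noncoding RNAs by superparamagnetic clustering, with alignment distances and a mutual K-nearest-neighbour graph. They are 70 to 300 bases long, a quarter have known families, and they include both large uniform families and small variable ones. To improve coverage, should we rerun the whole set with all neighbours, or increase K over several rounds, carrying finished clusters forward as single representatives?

The two routes differ in whether settled groups have to face the more permissive setting. Allowing extra links everywhere can damage groups that needed no help, probably because their separation from adjacent groups becomes less distinct.

Your uniform families would be the ones with something to lose. If they suffered in a full rerun, you could easily blame the variable RNAs that had just come in, and discard good assignments while keeping bad ones.

With proteins, a big jump in K can put most of the added errors among sequences already clustered, while the newly included are mostly right. Support for that is limited even in proteins, so for RNA it is a suspicion. I would still take your second route. Begin at K=2, fix the leaf assignments, and pass each leaf's most central member onward with the unassigned RNAs, through K=6, 20, 64 and all neighbours. Inspect the early clusters, since their mistakes will be fixed too.

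To settle it, also run plain K=20 and all neighbours, and score the known RNAs separately as shared, gained or lost. If the suspicion holds, errors should climb in the shared set, and the staged run should extend coverage without that climb.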